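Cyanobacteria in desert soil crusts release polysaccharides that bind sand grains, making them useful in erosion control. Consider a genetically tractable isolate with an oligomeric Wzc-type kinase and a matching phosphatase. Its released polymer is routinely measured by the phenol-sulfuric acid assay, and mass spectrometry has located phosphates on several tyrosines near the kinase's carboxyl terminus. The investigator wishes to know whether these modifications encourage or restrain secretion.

The soundest test alters the enzymes while preserving the tyrosines. Replacing those residues with phenylalanine seems more direct, but it removes hydroxyl groups that may anchor the tail in an adjoining subunit. Phosphorylation can release the same anchor. A mutant intended to represent the unmodified protein may thus represent its opposite.

Three strains are needed. In the first, alanine replaces the catalytic Walker A lysine, leaving the protein available for export. In the second, the phosphatase is deleted. The third carries both changes and should resemble the first if the phosphatase acts by reversing this kinase.

Assay polymer per unit biomass beside the parent. A gain in the first strain with a loss in the second indicates inhibition, and the opposite pattern indicates stimulation. Losses in both may reflect a need for cycling, although protein loss or impaired nucleotide binding could also be responsible. Immunoblots should establish kinase abundance and show that the second strain's kinase phosphotyrosine disappears in the third.

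Evidence for misleading tail mutants is narrow, and the direction of regulation varies among species, so each isolate needs its own test. These strains also leave open whether other kinase substrates contribute.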